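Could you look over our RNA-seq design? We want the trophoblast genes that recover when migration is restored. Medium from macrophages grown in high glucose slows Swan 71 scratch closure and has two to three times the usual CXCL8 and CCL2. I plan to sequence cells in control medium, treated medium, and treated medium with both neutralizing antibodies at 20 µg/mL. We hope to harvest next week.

Find a dose that actually restores migration before harvesting any RNA. Baseline CXCL8 and CCL2 appear to support trophoblast movement, so your third group could end up profiling slow, chemokine-deprived cells.

The evidence is limited, so check in your own scratches. Dilute the antibodies twofold from 20 to about 0.1 µg/mL, separately and together, in both media alongside matched isotypes. Select the lowest dose that brings treated closure near the isotype-treated control without slowing control cultures. Sequence at that dose using the same medium batches, and retitrate whenever chemokine levels change.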